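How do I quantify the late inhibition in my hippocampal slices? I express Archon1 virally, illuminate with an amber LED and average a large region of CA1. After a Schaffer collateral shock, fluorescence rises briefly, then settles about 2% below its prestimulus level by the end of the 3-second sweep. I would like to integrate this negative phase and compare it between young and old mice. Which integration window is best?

**Best answer:** Tissue averages from LED-lit Archon1 slices can fade by several percent within seconds, with no stimulus at all. That could explain your entire negative phase. The indicator's reputation for stability comes from laser-lit single cells, whereas your region includes everything that fluoresces. Fading autofluorescence is a plausible but untested cause, and the evidence on size is thin, so measure your own drift before choosing a window.

In every field, record shock-free sweeps with identical lighting and duration. On unfiltered data, calculate 100 × (F_start − F_end) / F_start, and note resting brightness and absolute loss. Then compute (stimulated − unstimulated) / resting fluorescence. Apply that same correction to a separate shock-free sweep, which should come out flat.

Integrate the negative phase only if it clearly exceeds what remains in that check, using one window for both ages. Also image unlabeled slices of each age through your filters, because a difference in background could pass for a difference in inhibition.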